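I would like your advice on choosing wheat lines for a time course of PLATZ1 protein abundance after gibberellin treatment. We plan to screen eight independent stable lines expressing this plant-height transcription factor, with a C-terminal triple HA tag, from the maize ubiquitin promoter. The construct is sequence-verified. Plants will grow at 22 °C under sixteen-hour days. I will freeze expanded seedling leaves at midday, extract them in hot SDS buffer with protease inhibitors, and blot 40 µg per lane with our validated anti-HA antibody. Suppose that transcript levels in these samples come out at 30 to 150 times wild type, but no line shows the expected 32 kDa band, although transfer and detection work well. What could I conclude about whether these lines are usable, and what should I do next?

The tempting conclusion is that these lines make no protein, but a blank blot could also come from a perfectly usable line.

A cloning error is excluded by your sequencing, and transcriptional silencing by the abundant RNA. Eight independent insertions make a shared position effect implausible. Hot SDS with inhibitors should recover a chromatin-bound factor and limit degradation during extraction, and your detection works. Anomalous migration would move the band rather than erase it.

What remains is poor translation, loss of the tag, or rapid turnover in the plant. All eight lines would be sampled in one tissue, at one age and one time of day, so they are really eight repeats of a single condition. The ubiquitin promoter drives broad transcription, but cannot ensure protein accumulation. A height regulator might be stable in dividing or elongating cells and cleared from expanded leaves, where Rubisco also dilutes nuclear proteins. Light or gibberellin itself might control its stability, in which case a blank baseline could be part of the response you want to measure.

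I would therefore conclude only that tagged protein is undetectable in expanded midday leaves, and keep the lines. Before the time course, run a pilot on three high-transcript lines, comparing expanded blades with the growing shoot base and, when available, young elongating internodes, each with mock or gibberellin treatment and wild type alongside. As one precaution, include tissue infiltrated with MG132 or solvent, since a band appearing with the inhibitor would point to synthesis followed by proteasomal turnover.

Choose the lines and tissue that give a specific band without inhibitor. I think growing tissue is your best chance, though I am only moderately hopeful that it will work. I am confident that the leaf blot alone would not justify discarding the lines.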